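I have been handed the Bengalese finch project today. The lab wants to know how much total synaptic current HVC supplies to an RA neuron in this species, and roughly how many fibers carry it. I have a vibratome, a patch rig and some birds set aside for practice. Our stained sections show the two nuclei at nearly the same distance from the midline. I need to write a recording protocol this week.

Most people would start with plain sagittal sections, since those should catch both nuclei. But our stains locate cell bodies, and I need continuous axons. If those curve out of the section, I will still get responses and will simply undercount.

In zebra finches, the suggested remedy is to mount the hemisphere dorsal side down on a ramp of around 26°. The evidence is slim even there, and I cannot assume the angle transfers between species. It is only my first candidate.

I will cut one half of each practice brain level and the other on the ramp, both at 300 µm. I will stimulate the tract dorsal to RA and clamp at −70 mV with fast inhibition blocked. My deciding measure is the maximal current, which must hold steady when I triple the intensity. I also need single-fiber amplitudes, taken from successes when 25–75% of trials fail.

Bigger maxima with unchanged single fibers would mean better preservation. Failing that, I will check the tilt direction and vary the angle. Once the plane is fixed, maximum divided by age-matched mean single-fiber current gives me a minimum count, assuming linear summation.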